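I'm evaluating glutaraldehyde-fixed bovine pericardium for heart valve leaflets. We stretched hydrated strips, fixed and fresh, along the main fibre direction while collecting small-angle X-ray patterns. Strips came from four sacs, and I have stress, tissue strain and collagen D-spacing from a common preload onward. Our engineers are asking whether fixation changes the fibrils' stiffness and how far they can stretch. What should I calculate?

Find out first whether fixation moved the preloaded spacing, D₀. In tendon, heavy methylglyoxal treatment can shorten it by a nanometre or two, comparable to native extension to yield. Strain from each strip's own D₀ would then blend where fibrils began with where they ended. That size may not carry over to fixed pericardium, so let your strips decide.

1. Compare the fixed-minus-fresh difference in D₀ with the fresh strips' extension to a consistent endpoint, such as tissue yield. If it is trivial, use ordinary strain.
2. Otherwise, graph stress against D in nanometres and compare endpoint D, fitting two Gaussians wherever a peak splits.
3. Report Δextension = ΔD_endpoint − ΔD₀, with confidence intervals and sac as a factor. Only ΔD_endpoint shows whether fixed fibrils reach a different spacing.
4. Take stiffness, in MPa/nm, from the maximum slope of smoothed fibril stress against D. Estimate fibril stress by dividing tissue stress by your own measured fibril area fraction, which assumes aligned fibrils and negligible matrix load.

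Give the engineers spacing and stiffness first, with percentage strain as supporting information.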